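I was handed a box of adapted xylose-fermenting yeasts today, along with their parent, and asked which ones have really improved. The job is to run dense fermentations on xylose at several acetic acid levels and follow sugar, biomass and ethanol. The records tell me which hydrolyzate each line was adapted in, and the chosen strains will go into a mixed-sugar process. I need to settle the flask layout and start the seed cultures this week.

A quick ranking from xylose-grown seed could make me discard the very strains we want. In the process they will eat glucose first, then have to turn on xylose metabolism with acid present. If adaptation shortened that delay, inducing everything beforehand would erase the advantage. Using only glucose seed could hide lines with better induced rates, and the adaptation sugar won't tell me which kind I have.

So I need both seeds for every strain, parent included. I'll harvest at a matched stage while sugar remains, wash without sugar, and pitch promptly at an optical density of 40–50. An acid-free condition will help me tell generally faster switching from acid-tolerant switching.

My rate will be xylose used / (time × mean biomass), counted from pitching to a common point before any flask is depleted. I'll make two rankings against the parent and divide each glucose-grown rate by its xylose-grown partner as a switching index.

Reversal is only thinly documented, so I'll test the strain × preculture interaction before pooling anything. If the lists disagree, the glucose-grown leaders go forward to real hydrolyzate.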